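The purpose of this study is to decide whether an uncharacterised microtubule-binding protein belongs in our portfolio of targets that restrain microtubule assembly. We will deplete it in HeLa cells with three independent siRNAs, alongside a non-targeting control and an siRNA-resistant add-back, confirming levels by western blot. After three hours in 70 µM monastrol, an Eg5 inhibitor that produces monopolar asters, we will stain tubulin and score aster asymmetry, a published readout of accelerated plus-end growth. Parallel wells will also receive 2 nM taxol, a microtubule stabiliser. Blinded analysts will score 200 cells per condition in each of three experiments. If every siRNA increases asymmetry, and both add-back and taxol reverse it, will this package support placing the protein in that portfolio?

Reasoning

Three independent siRNAs and a resistant add-back would make an off-target explanation very unlikely, with the blots confirming that the protein went away and returned. Scoring is also well protected, since blinding limits bias and 200 cells give a standard error of at most about 3.5 percentage points per experiment. We could trust that losing this protein makes asters asymmetric.

Getting from that shape to assembly rate is less secure. Faster plus-end growth can produce asymmetry, but the position of the pole and the spread of microtubules around it also depend on cortical pulling, motors acting on chromosomes, kinetochore attachment and anchoring at the centrosome. An uncharacterised microtubule-binding protein could act in any of these. Its loss might displace the pole while every plus end grows at its usual speed, and our fixed images would put that cell in the same category. The add-back would rescue either mechanism equally well.

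Taxol seems at first to separate them, because a low dose slows growth. However, it also suppresses shortening and alters switching between the two states, which changes how microtubules contact the cortex and kinetochores. Forces that displace an aster depend on those dynamic contacts. Damping them could therefore restore symmetry even if the original defect lay in force generation or attachment. Reversal would show that the phenotype needs normal microtubule dynamics, without showing that growth had accelerated.

This distinction matters because the portfolio is defined by mechanism, and nothing in the package measures assembly itself. Additional replicates would only make us surer of the shape.

Even with every predicted result, we would have a strong candidate but a real risk of misclassifying it. Faster growth may well be the explanation, yet we cannot be confident from these data. We should track EB3 comets in live, monastrol-treated control, depleted and add-back cells, and admit the protein on this rationale only if depletion raises plus-end growth speed and the add-back brings it down again.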